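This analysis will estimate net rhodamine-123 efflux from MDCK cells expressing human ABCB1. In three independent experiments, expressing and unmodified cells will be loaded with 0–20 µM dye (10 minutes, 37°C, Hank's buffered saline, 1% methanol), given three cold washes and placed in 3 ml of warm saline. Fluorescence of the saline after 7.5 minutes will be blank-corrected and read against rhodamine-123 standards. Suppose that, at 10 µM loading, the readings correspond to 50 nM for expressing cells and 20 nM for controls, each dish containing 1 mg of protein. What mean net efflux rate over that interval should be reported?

ABCB1 pumps rhodamine-123 out of loaded cells, while passive leak and native transporters release it from both lines. Subtracting the control therefore gives the extra export associated with ABCB1 expression.

The dye is a methyl ester, so esterases could convert some to rhodamine-110, reducing the substrate available and altering the fluorescence. To matter, that would have to consume a substantial share of it within about 18 minutes at 37°C. Rhodamine-123 is hydrolysed slowly, unlike the acetoxymethyl ester dyes designed for rapid cleavage, and both lines have the same esterase background. Little conversion is expected, so the readings can be used as they stand.

In 3 ml, 50 nM corresponds to 150 pmol from expressing cells and 20 nM to 60 pmol from controls. With 1 mg of protein and 7.5 minutes of collection, the rates are 20 and 8 pmol/min/mg. We will report a **mean net efflux of 12 pmol/min/mg protein** at 10 µM loading, with its variation across the three experiments.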